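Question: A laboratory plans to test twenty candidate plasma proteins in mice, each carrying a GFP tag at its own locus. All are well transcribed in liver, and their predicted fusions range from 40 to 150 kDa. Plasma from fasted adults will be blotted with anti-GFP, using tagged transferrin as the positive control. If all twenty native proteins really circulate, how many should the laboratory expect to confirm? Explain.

Model answer: The experiment observes a stand-in, the tag, through an assay with an unmeasured success rate. Wherever detection is indirect, a true case can drop out at any step between target and signal. The expected count is the number of true cases multiplied by the chance of seeing one.

Here a fusion might fold badly, lose its GFP during maturation or be hidden by background. Such effects probably explain why comparable fly blots can miss half or more of circulating proteins. That rough figure can't be transferred to mice, but it is a reason to suspect a count well below twenty, which could be mistaken for faulty predictions. Transferrin is too plentiful to be representative, and good transcription is no assurance of detection.

The number must therefore be estimated with a panel of at least five independently established plasma proteins, similarly tagged and spanning the candidates' sizes, abundances and processing. In both groups, a detection is a reproducible band of the expected size, absent from untagged mice and above the leakage seen with intracellular GFP. If k of n controls appear, with all failures included in n, expect about 20k/n candidates. Three of six would predict ten, although only loosely, as the 95% interval on that sensitivity is about 19–81%.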